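A clear halo on milk agar is easily misread as proof that a Pseudomonas colony does its share of digesting protein. The halo mostly reflects one secreted protease. Growth also requires an aminopeptidase, and mutants that depend on neighbours for this enzyme still make normal halos, so cooperators are overcounted.

DNA that clings to the protein ring cohesin through cold salt washes is just as easily misread as fully loaded. An unfinished complex survives those washes too, and it takes prolonged warmth in high salt to tell them apart. Each assay asks less of its subject than the conclusion does.

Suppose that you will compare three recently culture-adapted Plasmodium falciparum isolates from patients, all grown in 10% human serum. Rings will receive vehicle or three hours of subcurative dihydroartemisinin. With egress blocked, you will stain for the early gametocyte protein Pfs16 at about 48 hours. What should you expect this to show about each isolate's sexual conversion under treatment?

Here again the test is easier to pass than the process is to complete, so partial performers can swell the total.

| System | What is scored | What is claimed | What else is needed |
|---|---|---|---|
| Pseudomonas | Halo | Cooperation | A second enzyme |
| Cohesin | Retained DNA | Loading | Entry into the main ring |
| Parasite | Pfs16 | Conversion | Gametocyte development |

An isolate could thus look inducible when only its staining has changed. The table matches logic, and the parasite's mechanism is unknown. Sparse evidence from one line shows that dihydroartemisinin can raise Pfs16 positivity within the treated ring cycle with no detectable rise in gametocytes. For patient isolates, that is a suspicion to test.

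Add N-acetylglucosamine after washout to halt asexual multiplication. For every isolate and arm, measure parasitaemia on day 1, and count unmistakable gametocytes per red cell on day-4 Giemsa smears, excluding round forms. Divide the later figure by the earlier, and take a further smear in case development is slow. Compare treated-to-control ratios for the two readouts, and call an isolate induced only if morphology or an independent reporter supports the stain.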